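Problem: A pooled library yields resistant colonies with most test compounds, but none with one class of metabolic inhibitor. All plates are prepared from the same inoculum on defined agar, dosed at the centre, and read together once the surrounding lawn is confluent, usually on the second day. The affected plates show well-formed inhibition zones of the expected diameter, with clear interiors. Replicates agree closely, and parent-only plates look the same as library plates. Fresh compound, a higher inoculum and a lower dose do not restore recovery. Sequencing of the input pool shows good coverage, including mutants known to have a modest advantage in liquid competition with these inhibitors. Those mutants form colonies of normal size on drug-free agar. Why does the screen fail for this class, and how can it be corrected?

The plates are most likely being read too early. Lawn confluence reflects growth with little or no drug, whereas a partly resistant mutant inside the zone is still inhibited and may need several more days to form a colony. Sulfonamides behave this way with E. coli on minimal agar, where plates need about a week although two days suffices for most other drugs. Normal colony size on drug-free agar says nothing about growth rate under inhibition, and neither more cells nor fresh compound supplies the missing time. Lowering the central dose mainly moves the zone edge inward.

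To correct the screen:

- Give this class its own endpoint, incubating in a humid box for at least a week and inspecting daily just inside the original zone edge. Until then, record an empty zone as inconclusive.
- Spot the known mutants and the parent on a concentration series, and use the time at which they separate as a guide to the reading day. The wait may vary with drug, organism and medium, so score once the excess of library colonies over parent-only controls levels off.
- Keep parent-only plates for equally long, and retest late colonies with the same incubation to exclude sensitive cells escaping as the drug diffuses or decays.

If the known mutants outgrow the parent only within a narrow concentration range, the band of agar that selects them is too thin, so use uniform plates at that concentration. If they never separate on agar, their advantage is too small for colony selection. In that case, compete the pool in liquid at a partly inhibitory dose for 10 to 20 generations and sequence it against an untreated control.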